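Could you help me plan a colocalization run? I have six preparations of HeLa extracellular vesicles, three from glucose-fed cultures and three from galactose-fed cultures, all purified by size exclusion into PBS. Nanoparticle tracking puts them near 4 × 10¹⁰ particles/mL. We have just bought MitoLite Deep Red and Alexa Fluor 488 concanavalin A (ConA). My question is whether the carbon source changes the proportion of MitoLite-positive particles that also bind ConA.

The usual approach is to pipette both dyes in at once because their targets differ, but with this pair that can wipe out nearly all MitoLite detection. Both culture conditions would then appear to lack the very population you want to measure. You should let MitoLite label the vesicles before they meet ConA.

1. Find a nonsaturating concentration of each dye on its own that yields no particles in a vesicle-free blank.
2. Dilute your stocks fourfold in PBS to about 1 × 10¹⁰ particles/mL. Combine 10 µL with 1 µL of MitoLite working solution.
3. Hold the tube in darkness at room temperature for an hour. This timing is a starting point and has not been optimized.
4. Add 1 µL of ConA working solution directly, with no wash, and wait another hour.
5. Make up to 1 mL with PBS and acquire scatter, red and green data.

Validate this on one preparation before using the other five, since it has not been confirmed by an independent technique. Run replicate unstained, single-dye, simultaneous and sequential tubes, matching volume, dye concentration and time in each dye as far as you can. For each channel, calculate:

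Retention = (fluorescent/scatter concentration with both dyes) / (fluorescent/scatter concentration with that dye alone).

With sequential addition, expect to keep roughly two thirds or more of the MitoLite positives and three quarters or more of the ConA positives. A shortfall beyond your replicate spread calls for a longer first incubation or less lectin. Check sizes and scatter counts against the unstained tube for aggregation.

Also expose an aliquot to 0.5% NP-40 for 30 minutes before the final dilution. Double positives should disappear if they are membranous. Plenty of green signal may remain, because ConA recognizes glycans and does not establish vesicle identity or endoplasmic reticulum origin.

For glucose versus galactose, report double positives over MitoLite positives, and give double positives over ConA positives alongside, as the two can be very different.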